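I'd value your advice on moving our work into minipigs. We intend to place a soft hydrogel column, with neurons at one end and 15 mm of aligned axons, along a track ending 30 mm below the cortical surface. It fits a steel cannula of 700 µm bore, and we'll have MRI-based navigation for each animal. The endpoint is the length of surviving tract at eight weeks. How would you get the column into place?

Most people would ask first about missing the target in a larger brain, but individual MRI guidance covers that. I would concentrate on the long passage of a hollow tool with something easily crushed inside. Left open, such a tool tends to sample what it passes through, much as a biopsy punch does, and the sample pushes on the contents.

In rats, brain can enter a bore of only 420 µm and compact a graft before release starts. Your wider opening and longer descent make me suspect the same, though I can't say how much in pigs. Tracts shortened on the day of surgery would look, eight weeks later, like tracts that had died back.

I would close the cannula with a sheath that you tear at depth. Find thin polymer tubing that just slips over it, long enough to grasp above the skull, with bare shaft left for pulling it back. Start from the rat design, a heat seal trimmed to 0.5 mm with three lengthwise slits, and adjust it until it survives 30 mm of gel but parts under light traction. Fit it sterile over the loaded cannula, open the dura, descend and lock the cannula. Draw the sheath up to break the seal, then withdraw both over a plunger held by its own arm.

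These dimensions need fresh validation. Before the survival series, examine a few implants immediately in thick, cleared, immunolabelled slabs, which should show a distinct cell body zone and axons as long as they were before loading.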